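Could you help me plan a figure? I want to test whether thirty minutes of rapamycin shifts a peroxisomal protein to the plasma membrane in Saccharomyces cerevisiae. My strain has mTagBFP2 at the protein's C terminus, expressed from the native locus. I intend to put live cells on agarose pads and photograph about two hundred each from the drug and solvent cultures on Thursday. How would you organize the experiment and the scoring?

Allow more than Thursday, and make one more strain. Many internal organelle proteins fused to mTagBFP2 can outline the plasma membrane of live budding yeast in some experiments and not in others. A single comparison could credit rapamycin with that outline, however many cells you count. The tag probably causes it, though background in the blue channel remains possible.

1. Put GFP on the same C terminus at the native locus, preserving the linker, promoter and copy number.
2. Grow the untagged parent alongside. In a session where outlines appear, image it in blue with the same treatment, medium, pads and settings.
3. Image both fusions side by side, with drug and solvent, on several separate days. This also tests the behavior under rapamycin, since the ring is known from ordinary mid-log growth.
4. Record each day's fraction of outlined cells separately. One clean day does not clear the blue strain.

An outlined parent means background, while outlines confined to the mTagBFP2 strain indicate a probable tag artifact. Make the relocalization figure only if rapamycin repeatedly raises surface signal in the GFP strain as well.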